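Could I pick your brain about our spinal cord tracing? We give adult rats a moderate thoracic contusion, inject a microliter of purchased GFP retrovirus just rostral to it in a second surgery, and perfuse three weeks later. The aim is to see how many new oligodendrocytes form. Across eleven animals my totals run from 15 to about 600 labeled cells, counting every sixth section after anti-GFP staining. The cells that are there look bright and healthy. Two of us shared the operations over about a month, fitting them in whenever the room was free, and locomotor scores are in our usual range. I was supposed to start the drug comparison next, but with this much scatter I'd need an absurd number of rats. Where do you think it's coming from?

My bet is that the interval between contusion and injection varied with room availability. Retrovirus labels only cells dividing around injection, and proliferation peaks in the first few days after injury, then falls.

Plot your counts against these, in order:

1. Check the interval. If it tracks the counts, fix it for every rat, say at three days.
2. Check virus handling, since refreezing or hours on ice cost titer. Thaw a fresh aliquot per rat.
3. Check surgeon and track position. Standardize coordinates in spared tissue, inject over five minutes, and wait several more before withdrawing.

Pilot four rats that way before the drug study. Report the percentage of GFP cells positive for both CC1 and Olig2, which depends less on labeling efficiency, and add EdU for absolute numbers.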